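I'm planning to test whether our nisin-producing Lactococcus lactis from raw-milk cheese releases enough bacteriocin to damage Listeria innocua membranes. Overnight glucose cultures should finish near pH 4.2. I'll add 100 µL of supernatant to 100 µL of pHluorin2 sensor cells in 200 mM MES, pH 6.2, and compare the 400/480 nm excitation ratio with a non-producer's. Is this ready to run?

Add one step first: titrate both supernatants to pH 6.2 with 1 M NaOH. Even with that much MES, sour, lactate-rich broth can weaken the fluorescence and wipe out both excitation peaks, leaving a ratio that cannot reliably report membrane damage. Neutralizing preserves the peaks.

Also excite at 440 nm, collecting all three signals at 520 nm. A well counts only if F440 < (F400 + F480)/2, which shows that the trough between the peaks remains. A failing well may still contain nisin, so test that sample again at pH 6.2 before comparing the strains.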